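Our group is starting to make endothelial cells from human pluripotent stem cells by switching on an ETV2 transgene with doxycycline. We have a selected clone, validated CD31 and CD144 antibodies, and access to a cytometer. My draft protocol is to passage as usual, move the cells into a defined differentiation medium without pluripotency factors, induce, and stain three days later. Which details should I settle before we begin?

Settle the induction medium first, since removing pluripotency factors does not guarantee conversion. Depending on the base, the same clone can give a minority of endothelial cells or a nearly pure culture. Choose unsupplemented DMEM/F12. Insulin alone lowers purity, which makes Essential 6, Advanced DMEM/F12, ITS, N-2 and standard B-27 suspect during induction.

1. Plate single cells on Matrigel in mTeSR plus ROCK inhibitor, using 100,000–300,000 cells/cm² to approach confluence overnight. A routine split leaves space for growth that will not happen.
2. Feed for three days with plain DMEM/F12 containing only 1 µg/mL doxycycline. Resist adding supplements when cells are lost.
3. Stain a sample, and transfer the remainder to collagen IV at about 30,000 cells/cm².
4. Rebuild the population in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. Insulin is acceptable by then.

This advice rests on few lines, and experience elsewhere is mixed. Pilot three densities alongside your intended medium, recording both the double-positive fraction and the yield per input cell.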